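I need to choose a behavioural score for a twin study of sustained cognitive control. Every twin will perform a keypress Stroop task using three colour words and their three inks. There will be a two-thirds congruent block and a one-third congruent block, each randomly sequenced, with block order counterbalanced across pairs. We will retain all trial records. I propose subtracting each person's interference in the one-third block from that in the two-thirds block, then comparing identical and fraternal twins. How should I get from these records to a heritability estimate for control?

Your two blocks differ in how often a word needs the same key as on its last outing, and your subtraction carries that difference into the score. With three colours and congruent proportion p, the chance of this match is p for congruent trials and (1 − p)/2 for incongruent ones. The gap is one half in your two-thirds block and zero in the other. Each twin's score thus contains half of their speed gain from matching, and you could end up estimating the heritability of that gain.

In first blocks of three-colour keypress Stroop, adjusting for matches removes the average block effect, while previous-trial congruency removes about half. Results are inconsistent between labs, so establish what happens in your sample before any genetic modelling.

1. In the unfiltered records, locate every word's preceding occurrence within person and block, at whatever lag. Enter `match` as +0.5 when the required keys agree and −0.5 when they differ.
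2. Omit first occurrences and trials involving an error at the current position, the one before or that preceding occurrence.
3. Test whether block order changes the effect. If so, you can run this check on first blocks only, but that halves the data and gives no within-person difference score.
4. Fit response times with `congruency * block_type`, allowing for people nested in twin pairs. Refit the same trials with `match`.
5. Add previous-trial response repetition and let `match` differ at lags 1, 2, and 3 or more, so immediate repeats cannot dominate it.

If the interaction drops to about zero with a tight interval, report that recent word history can explain the average effect, and don't present this score as control. If it changes little, report both models and carry the unadjusted estimate forward as a block-difference score. If some remains, report that amount and use additional words with the same congruency proportion in both blocks to separate control from learned pairings.

Pilot this analysis now, while you can still add those words, and choose the twin score from its outcome.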